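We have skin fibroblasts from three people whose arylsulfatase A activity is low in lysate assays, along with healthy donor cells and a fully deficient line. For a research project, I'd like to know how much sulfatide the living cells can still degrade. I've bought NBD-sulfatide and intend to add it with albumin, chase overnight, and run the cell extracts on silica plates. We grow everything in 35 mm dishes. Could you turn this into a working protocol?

I would change both the carrier and the sample you collect. Sulfatide carries a negative charge, so a cationic DNA transfection reagent can deliver it, whereas albumin may load too little to reveal weak activity. The fluorescent products then mostly pass into the medium, which your plan would discard.

Use FuGENE HD specifically, since transfection reagents differ in uptake and toxicity. It can give around three to four times the loading of albumin, but that figure is thinly supported and comes from mouse astrocytoma cells. Fibroblasts do load, with an unknown gain. Start by testing both carriers for viability and cell-associated probe per milligram of protein, and use that pilot to choose serum content, complexing time and reagent ratio.

On the first day, dissolve 5 nmol dried NBD-sulfatide in 1.5 µL methanol for each subconfluent dish. Mix in 1.5 µL FuGENE HD and add the mixture to the cells in phenol red-free medium. Leave them for 6 hours at 37 °C. Confirm that perinuclear vesicles are labeled, since surface-bound lipid inflates apparent uptake. Some label may already be in the Golgi. Wash, add fresh medium and chase for 18 hours.

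On the second day, collect that medium and apply it to a conditioned C18 column. Wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry. Redissolve the lipids and spot them beside NBD-labeled sulfatide, galactosylceramide and fatty acid. Develop the plate in chloroform/methanol/acetic acid (190:9:1) and scan at about 473 nm excitation and 537 nm emission. Roughly 10 fmol per band is detectable.

Normalize the products to cell protein and compare each person's cells with both controls. Look for galactosylceramide in particular, because some cell types release free fatty acid without arylsulfatase A.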